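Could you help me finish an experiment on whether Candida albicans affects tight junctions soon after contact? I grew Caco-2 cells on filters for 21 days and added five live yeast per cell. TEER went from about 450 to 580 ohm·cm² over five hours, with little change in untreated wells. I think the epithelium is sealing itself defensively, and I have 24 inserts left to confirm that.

Spend those inserts on a permeability assay, because more TEER readings cannot test your idea. Even harmless yeasts push resistance up during the first six hours or so, possibly through their own bulk. With C. albicans, that increase can continue while junction proteins are being lost.

1. Check baseline TEER, then assign inserts to medium alone, Candida or a harmless yeast, with low and high doses of each species.
2. Include 1 mg/mL Lucifer Yellow in every apical addition. Measure basal fluorescence immediately and each hour for seven hours or longer, exciting at 425 nm and reading at 540 nm.
3. Express each fluorescence increase from time zero as a percentage of the increase with medium alone. Sealing predicts values consistently under 100, whereas leakage gives values over 100. Dye builds up slowly, so an early lack of difference settles nothing.
4. Grow companion monolayers for a cell-death assay and membrane blots of ZO-1 and occludin at two, four and six hours.

If dye passage increases and those proteins decline in surviving cells, conclude that junctions are opening, whatever the meter says.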